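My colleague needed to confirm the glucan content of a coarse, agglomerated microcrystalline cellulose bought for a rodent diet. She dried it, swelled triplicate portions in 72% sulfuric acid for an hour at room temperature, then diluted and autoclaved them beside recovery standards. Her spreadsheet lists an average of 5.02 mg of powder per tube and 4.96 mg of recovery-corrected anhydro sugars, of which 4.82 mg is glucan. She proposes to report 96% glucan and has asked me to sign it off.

The description of the powder justifies a look at the mass balance. Some coarse, agglomerated grades dissolve only partly in an hour, probably because acid is slow to reach their interiors. Glucose then comes out low, and the sugars fall well short of the starting mass. Had that happened, I would have requested ball-milling and a four-hour swell at room temperature alongside the usual one.

Her spreadsheet rules it out. She recovered 4.96 mg from 5.02 mg, or about 99%. The sugars were converted to their anhydro forms, so water added during hydrolysis is not padding the total, and her standards account for losses in the autoclave. This product evidently dissolves within the hour. Coarseness raises the possibility of resistance, but the measured recovery decides the matter.

Her calculation also uses the right denominator, since 100 × 4.82 ÷ 5.02 gives 96% of dry mass. I am signing off the result as proposed, with total recovery noted beside it. There is no reason to repeat the hydrolysis or change her procedure for this lot.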